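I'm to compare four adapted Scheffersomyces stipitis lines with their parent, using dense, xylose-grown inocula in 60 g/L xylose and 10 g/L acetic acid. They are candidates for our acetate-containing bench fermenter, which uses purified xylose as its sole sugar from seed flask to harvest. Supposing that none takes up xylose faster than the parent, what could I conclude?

I'd be testing cells that are already primed, and an undemanding test can miss what matters under load. Some heart tissue looks healthy at a slow beat and shows its low voltage only when paced quickly. With these yeasts, the hidden load would be changing from glucose to xylose in acid, which adaptation may improve and pre-induction bypasses.

But that requires glucose somewhere in the process, and ours has none. There is no changeover for my assay to leave out.

I'll use the xylose inocula as planned, with matched pH and aeration. Given tight replicates, a negative result would mean that these lines offer no useful uptake advantage for this fermenter at that acid level.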